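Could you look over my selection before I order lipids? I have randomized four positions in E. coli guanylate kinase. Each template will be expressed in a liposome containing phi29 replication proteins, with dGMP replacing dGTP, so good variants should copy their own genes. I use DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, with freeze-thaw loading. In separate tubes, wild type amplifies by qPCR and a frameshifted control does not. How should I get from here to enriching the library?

Settle the membrane first. Your controls show that it supports replication, but in a library, good and bad variants share a tube. Nucleotides can apparently escape these liposomes despite their charge, letting inactive neighbors replicate. Even one template per liposome will not prevent this cross-feeding.

1. Start with 30 mol% cholesterol. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. The tighter packing lowers permeability.

2. Encapsulate wild type and the frameshifted control separately. After the last thaw, set up each population alone and a 1:1 mixture, all with DNase outside. This order matters most, because combining them earlier could put both genes in one liposome, which would look like cross-feeding.

3. Run template-specific qPCR before and after incubation. Calculate amplification as A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. If the frameshifted DNA amplifies more in the mixture than alone, it is being fed. Enrichment is A_active/A_inactive within the mixture.

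4. Do this in replicate for both your current membrane and the new one. Keep whichever gives the best enrichment with enough active DNA to recover. If feeding stays high, try diluting or sequestering the escaped product, then retest.

5. Confirm enrichment with templates premixed before encapsulation. A drop suggests shared liposomes, so lower the DNA concentration.

6. Load the library and allow several rounds. Each multiplies the active-to-inactive ratio by roughly your enrichment factor.

Cholesterol may roughly double enrichment, but expect some feeding to remain. The evidence is narrow and the best percentage is unknown, so let your own mixtures decide.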